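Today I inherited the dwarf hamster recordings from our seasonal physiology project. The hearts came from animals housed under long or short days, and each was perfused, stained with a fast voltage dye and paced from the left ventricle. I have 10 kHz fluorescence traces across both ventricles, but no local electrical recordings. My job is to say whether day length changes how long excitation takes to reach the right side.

These hearts are nearly mouse-sized, so I should think about where the light originates. In mice paced this way, the thin right wall often shows a fast upstroke with a slow tail, probably contributed by the septum. The tail adds height and drags half-height timing roughly 2 ms late. If my groups differ in wall thickness, that might masquerade as a seasonal effect.

I will therefore start by sorting lightly filtered upstrokes by shape and mapping the tails in each group. Next I will time every site by its largest Savitzky–Golay derivative, choosing the smallest window that gives a stable peak on the initial rise. Then I will map half-height time minus derivative time and redo the group comparison both ways.

In mice, about half the error survives retiming. The evidence is slim even there, so I cannot borrow a correction for hamsters. If a 1–2 ms lag coincides with tails, I will report both timings and request unipolar electrograms, timed at their steepest fall, before saying anything about conduction.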